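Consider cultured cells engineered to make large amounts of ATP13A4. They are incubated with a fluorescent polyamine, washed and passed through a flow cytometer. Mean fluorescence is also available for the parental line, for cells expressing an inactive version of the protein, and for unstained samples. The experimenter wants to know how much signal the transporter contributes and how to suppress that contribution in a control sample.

Begin with the sources of the light. After unstained background is subtracted, inactive-mutant cells give M = B, where B includes native uptake and bound probe. Wild-type overexpressers give W = B + T, where T comes from the added pump. Provided the lines otherwise match, T = W − M.

Now let a drug remove a fraction f of T and change the baseline to B′. The treated readings are M′ = B′ and W′ = B′ + (1 − f)T. The customary subtraction therefore yields

W − W′ = fT + (B − B′).

This reliably measures T only when inhibition is complete and the baseline stays fixed. With benzyl viologen, f can be near zero in ATP13A4 overexpressers, even though the drug lowers native uptake in another line. The subtraction then returns almost nothing, however large T is. One unproven explanation is that polyamines are endocytosed before being pumped, and the drug affects an early step that differs among cell types.

A competing substrate offers another way to make f positive. The spermidine analog methylglyoxal bis(guanylhydrazone), MGBG, serves this purpose. Because W′ − M′ = (1 − f)T, its effect is

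f = 1 − (W′ − M′)/(W − M).

Obtain the terms as follows.

1. Prepare all three lines with heat-inactivated serum and no aminoguanidine.
2. Expose each to 10 µM MGBG or vehicle for 30 minutes.
3. Add 1 µM BODIPY-polyamine for two hours, wash and measure.
4. Confirm viability, since overexpression increases MGBG toxicity.
5. Calculate T and f, checking that parental and mutant readings hardly move.

A large T with f near zero points to an ineffective drug. Nor does a positive f prove specificity, as MGBG has other targets, including S-adenosylmethionine decarboxylase. Overexpression evidence is confined to one background, so measure f for both compounds in any new system.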